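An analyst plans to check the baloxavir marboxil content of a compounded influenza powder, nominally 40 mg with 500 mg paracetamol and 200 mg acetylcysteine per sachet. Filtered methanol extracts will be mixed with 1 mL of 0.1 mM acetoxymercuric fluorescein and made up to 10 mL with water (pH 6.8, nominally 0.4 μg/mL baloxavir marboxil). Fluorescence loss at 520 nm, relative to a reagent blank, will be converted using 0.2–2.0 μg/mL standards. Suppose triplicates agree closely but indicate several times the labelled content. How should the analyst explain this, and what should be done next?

I first ask what the extract contains that the standards and blank lack. Paracetamol arrives at 5 μg/mL, but it has no strong mercury-binding group and barely absorbs at fluorescein's wavelengths. I can't see it, or other common influenza medicines absent from this sachet, causing a severalfold error.

Acetylcysteine is different. It dissolves in methanol and has a free thiol, and acetoxymercuric fluorescein is a classic thiol reagent, quenched when sulfur binds its mercury. At 0.4 μg/mL baloxavir marboxil (about 0.7 μM), I get 2 μg/mL acetylcysteine (about 12 μM), against 10 μM reagent. That roughly seventeenfold molar excess over the drug could quench much of the fluorescence, possibly beyond the calibration range. The reagent blank cannot cancel it, and triplicates simply reproduce it.

I would therefore attribute the high result to acetylcysteine being counted as baloxavir marboxil, and report the assay as invalid for this mixture, with the true content still unknown. Next I would run a placebo containing acetylcysteine and paracetamol, and each alone, expecting strong quenching wherever acetylcysteine is present. Dilution preserves the ratio, and standard addition cannot remove an additive signal, so I would measure the content by HPLC-UV or LC-MS validated to separate all three drugs.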